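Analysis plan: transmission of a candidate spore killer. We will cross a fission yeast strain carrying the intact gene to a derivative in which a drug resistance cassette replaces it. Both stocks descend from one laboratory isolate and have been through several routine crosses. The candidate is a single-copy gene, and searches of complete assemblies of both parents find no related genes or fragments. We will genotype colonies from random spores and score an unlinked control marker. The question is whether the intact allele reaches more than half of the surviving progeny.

The usual approach is to verify the target and markers and then compare transmission with 50%, and its flaw is that it trusts the rest of the genome to be unchanged. That matters for wtf drivers. During an ordinary cross, a paralog can acquire driver sequence and become an antidote, which weakens or hides drive even in closely related stocks. For those genes, the closest paralogs, especially antidote-only ones, should first be sequenced in both parents.

Our candidate has no relatives in either parent, so there is no paralog to convert or to screen. We will use the standard analysis.

We will confirm the intact and deleted alleles, set up independent crosses, and calculate transmission as the number of intact-allele colonies divided by the total scored. For each cross, we will report a binomial confidence interval and an exact test against 50%. The control marker should segregate evenly. A reproducible excess of the intact allele, together with spore loss, will support drive. Even segregation will be reported as no detectable drive in this background, since unrelated suppressors remain possible.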